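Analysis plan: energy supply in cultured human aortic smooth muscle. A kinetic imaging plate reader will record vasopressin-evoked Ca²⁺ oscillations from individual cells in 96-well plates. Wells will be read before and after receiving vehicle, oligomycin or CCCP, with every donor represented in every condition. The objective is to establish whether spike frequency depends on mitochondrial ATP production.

Inhibition by both drugs will not establish ATP dependence, because oligomycin can mimic CCCP by generating reactive oxygen species (ROS). Each treatment will therefore run with and without the antioxidant MitoTEMPO (10 µM), with total ROS and superoxide measured in parallel wells. The primary outcome will be the within-donor change in inhibition (1 − after/before) produced by MitoTEMPO.

Relief confined to oligomycin will indicate a separate, oxidative mechanism. Residual inhibition will be attributed to ATP only if ROS were controlled and measured ATP fell. Published findings are inconsistent, so a pilot plate will check for rescue in these cells.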